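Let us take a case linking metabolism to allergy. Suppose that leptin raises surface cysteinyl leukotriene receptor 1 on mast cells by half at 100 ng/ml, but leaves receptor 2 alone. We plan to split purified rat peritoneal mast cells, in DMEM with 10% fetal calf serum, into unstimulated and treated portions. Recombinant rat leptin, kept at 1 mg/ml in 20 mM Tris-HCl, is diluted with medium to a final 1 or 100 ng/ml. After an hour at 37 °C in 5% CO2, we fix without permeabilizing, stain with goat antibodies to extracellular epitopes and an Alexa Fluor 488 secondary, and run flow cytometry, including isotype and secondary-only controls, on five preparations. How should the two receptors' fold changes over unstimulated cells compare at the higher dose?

Your treated cells receive a little Tris that the unstimulated cells don't, so it is worth checking how much. Going from 1 mg/ml to 100 ng/ml is a 10,000-fold dilution, which leaves 2 µM Tris. That is negligible against the tens of millimolar bicarbonate in DMEM and should affect neither pH nor the mast cells.

The serum could also contribute some bovine leptin and raise your baseline. At 10% serum, though, I would roughly estimate 1 ng/ml or less, present in both portions. That might blur the low-dose comparison, but it is far too little to mask 100 ng/ml.

The remaining concern is background, since mast cells autofluoresce and can bind antibodies through Fc receptors or exposed granule material. A constant background pulls a raw ratio towards one. If it made up half of your baseline signal, for example, a true 1.5-fold rise would read as 1.25-fold. Your isotype and secondary-only controls let you estimate it, and it would not reverse the ordering. Fixing without permeabilizing and staining extracellular epitopes suits the surface measurement, while differences in antibody brightness cancel when each receptor is compared with its own baseline.

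At 100 ng/ml, you should therefore see the larger fold change for receptor 1, about 1.5 times the unstimulated level, with receptor 2 staying near 1.0. Calculate the ratios within each preparation after subtracting the matching isotype signal, as uncorrected values for receptor 1 may fall somewhat short of 1.5.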